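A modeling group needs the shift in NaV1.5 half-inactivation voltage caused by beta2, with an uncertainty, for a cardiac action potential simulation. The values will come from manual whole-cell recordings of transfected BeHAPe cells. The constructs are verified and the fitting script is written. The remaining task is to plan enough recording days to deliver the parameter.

A schedule borrowed from HEK293 work would overestimate the usable recordings and leave the shift poorly determined. With n cells per group and a common standard deviation s, its standard error is s√(2/n). Each of those cells needs a gigaohm seal, and blebs can prevent sealing. The preparation follows from what makes BeHAPe cells bleb.

Fresh medium does, so all washing, resuspension and plating use conditioned medium. Collect it a week after cultures become confluent, filter at 0.22 µm and keep it at 4°C.

Shear does too, yet the cells must be separate. After a Versene lift on the eve of recording, pass them through 10 µm mesh, whose pores admit about one cell, and pipette minimally.

Bath solution preserves good morphology for only about 30 minutes, so seed many sparse dishes and use them singly.

The days required are then 2n/y, where y is accepted cells per day. Measure y in a pilot, because these precautions help only partly and their support is qualitative, from one laboratory.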